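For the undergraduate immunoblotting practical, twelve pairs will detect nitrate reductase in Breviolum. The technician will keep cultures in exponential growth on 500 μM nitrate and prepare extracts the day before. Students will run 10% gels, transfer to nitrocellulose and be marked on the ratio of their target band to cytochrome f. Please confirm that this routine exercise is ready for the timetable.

The marking assumes that an organism living on a substrate must contain an easily visible amount of the enzyme that consumes it. Yet a pathway can be busy while its enzyme stays below detection, probably because little is needed once growth has settled. Your technician's cultures are in just that condition, in which Breviolum gives weak, inconsistent or missing nitrate reductase bands. Careful students would lose marks, and some would decide that the alga does not use nitrate.

The exercise needs one revision, because an empty lane from replete cells is no evidence of bad technique or absent assimilation. Four days before extraction, the technician should move the cultures into nitrogen-free medium. On extraction day, they should get 500 μM nitrate, no ammonium, and about 150 μmol photons per square metre per second. Collect cells three and six hours later and lyse them at once, since the band can disappear within six hours of nitrate removal. Rehearse this before term, and give each pair extract from the better time point, with purified plant enzyme as a check on their blotting.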